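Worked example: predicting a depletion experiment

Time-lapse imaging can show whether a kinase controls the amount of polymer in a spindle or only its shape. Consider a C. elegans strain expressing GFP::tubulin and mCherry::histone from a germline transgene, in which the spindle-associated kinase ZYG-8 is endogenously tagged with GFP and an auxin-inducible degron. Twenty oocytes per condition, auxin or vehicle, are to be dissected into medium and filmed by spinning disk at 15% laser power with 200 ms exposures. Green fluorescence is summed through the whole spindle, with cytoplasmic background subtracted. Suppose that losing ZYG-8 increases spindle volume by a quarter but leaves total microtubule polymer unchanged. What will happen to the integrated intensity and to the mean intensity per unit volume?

ZYG-8 and tubulin both carry GFP, so auxin removes some green signal even if no polymer is lost. The size of that loss depends on their relative abundance. Microtubules contain about 1,600 tubulin dimers per micrometre, and a regulatory kinase at endogenous levels is normally far sparser. Even with only part of the tubulin tagged, ZYG-8 should contribute little, roughly a few percent at most, which is within ordinary variation between oocytes.

Integrated intensity therefore tracks polymer and will be essentially unchanged. The same signal is spread through 1.25 times the volume, so mean intensity will fall to about 1/1.25, or 80% of the vehicle value.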